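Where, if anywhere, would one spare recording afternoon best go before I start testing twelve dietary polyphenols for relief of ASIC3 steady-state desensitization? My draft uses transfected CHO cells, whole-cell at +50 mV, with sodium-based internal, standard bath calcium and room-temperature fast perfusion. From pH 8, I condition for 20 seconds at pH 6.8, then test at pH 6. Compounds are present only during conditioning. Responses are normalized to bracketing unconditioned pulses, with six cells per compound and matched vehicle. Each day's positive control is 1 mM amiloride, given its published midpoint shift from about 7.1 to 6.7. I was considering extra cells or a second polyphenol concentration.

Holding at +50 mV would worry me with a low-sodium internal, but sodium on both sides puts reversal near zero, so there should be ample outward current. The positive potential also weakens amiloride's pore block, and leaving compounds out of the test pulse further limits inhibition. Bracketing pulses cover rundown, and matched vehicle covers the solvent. But if depolarization pushes cationic amiloride out of the pore, does it also weaken the relief I need from my control? The quoted midpoints were probably measured at a negative potential. Relief arising at an extracellular site should survive at +50 mV, whereas relief caused by a molecule lodged in the pore might fade along with the block. Argument alone cannot choose between these.

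Limited experimental evidence suggests that amiloride's shift can shrink to about 0.1 unit at +50 mV, even while its other gating effects persist. A midpoint near 7.0 would leave most channels desensitized at pH 6.8. My control could then look much like vehicle, and twelve negative compounds would be uninterpretable. Neither extra cells nor a second concentration would repair that.

I will spend the afternoon running the exact sequence with vehicle and 1 mM amiloride at both −70 and +50 mV, in four or five cells, with the same internal solution and calcium throughout. Unless rescue is clearly strong at +50 mV, I will run the screen at −70 mV once the control has worked there.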